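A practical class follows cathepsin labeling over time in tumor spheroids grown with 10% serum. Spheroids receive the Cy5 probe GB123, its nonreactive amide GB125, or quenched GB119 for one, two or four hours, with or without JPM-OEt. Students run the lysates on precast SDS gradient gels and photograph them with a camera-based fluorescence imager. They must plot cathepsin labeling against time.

Question 1. Should the GB125 lanes be dark after denaturation?

No. Non-quenched Cy5 probes can label serum albumin without a warhead, and the signal survives SDS-PAGE. With serum carryover, expect a strong 66 kDa band from both GB125 and GB123.

Question 2. What should GB119 show at that position?

It should show only a weak band, apparently because albumin does not release its quencher.

Question 3. What belongs in the time course?

Plot individual bands that JPM-OEt suppresses and GB125 does not label. Whole-lane brightness includes albumin and overstates cathepsin labeling.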